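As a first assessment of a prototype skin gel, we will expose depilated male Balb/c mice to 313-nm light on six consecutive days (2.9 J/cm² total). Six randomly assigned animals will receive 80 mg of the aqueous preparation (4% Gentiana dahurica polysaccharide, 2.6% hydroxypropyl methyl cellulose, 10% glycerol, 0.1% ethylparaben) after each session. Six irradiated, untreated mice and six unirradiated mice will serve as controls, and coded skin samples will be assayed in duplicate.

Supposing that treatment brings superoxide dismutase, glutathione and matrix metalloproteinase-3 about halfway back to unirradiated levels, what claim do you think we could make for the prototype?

I first ask what these measurements respond to. Superoxide dismutase and glutathione reflect the skin's antioxidant defences, while matrix metalloproteinase-3 reflects inflammatory and matrix-degrading signalling. Recovery in all three would fit reduced UV injury.

What would I see if the polysaccharide did nothing? Possibly some of the same improvement, because 10% glycerol in a cellulose film hydrates skin and supports barrier repair. The base could plausibly account for part or even all of a halfway recovery. However, the question concerns the prototype, and the base is part of it. That possibility limits which ingredient gets the credit, but leaves the comparison between gel and no treatment valid.

Could leftover gel create the signal? Plant polysaccharide preparations can interfere with antioxidant assays, but carryover into rinsed, diluted tissue should be small, and it would not readily explain metalloproteinase-3 falling as the other two rise. Screening of the next day's light also seems minor, since the gel goes on after exposure, has a day to be groomed off, and its listed ingredients should absorb little at 313 nm.

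I would claim that, in male Balb/c mice, the complete gel applied after each exposure reduced UVB-induced changes in two antioxidant markers and matrix metalloproteinase-3 by about half compared with no treatment. That is a sound first result and justifies further development. Crediting the Gentiana polysaccharide specifically would need a base-only group, and claiming less structural photoageing would need histology and longer exposure.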